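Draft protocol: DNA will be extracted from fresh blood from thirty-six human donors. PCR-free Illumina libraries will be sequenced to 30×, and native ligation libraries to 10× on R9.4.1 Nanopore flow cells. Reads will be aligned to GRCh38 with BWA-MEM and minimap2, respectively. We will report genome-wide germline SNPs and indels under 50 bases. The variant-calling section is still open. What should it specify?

Comments: Polymerase slippage during library amplification is the customary concern for indels, but neither library is amplified.

More consequential is the imbalance between the inputs, one deep and precise, the other light and noisy. Fusing inputs like these can make confident decisions ambiguous, at a cost greater than the few gaps filled.

In this design, stray Nanopore alleles in simple repeats would compete with sound Illumina evidence, so a report using every read could be the less accurate one. Joint calling at 30× plus 10× can multiply error by about three, hurting indels most, even with a model trained for those depths. Since evidence from other labs is mixed, the section should include a local test:

1. Measure each platform's aligned depth for every donor.
2. At the planned depths, default to Illumina-only calling. Call jointly if Illumina falls below about 15×, and consider it for SNPs or duplications if Nanopore is raised to about 30×.
3. Downsample a truth sample excluded from training to the measured depths, and generate both single-platform callsets and a joint one.
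4. Score SNPs and indels separately, genome-wide and within homopolymers, tandem repeats and duplications.
5. Accept joint calling only if (1 − joint F1)/(1 − best single-platform F1) is below one for the variants being reported.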